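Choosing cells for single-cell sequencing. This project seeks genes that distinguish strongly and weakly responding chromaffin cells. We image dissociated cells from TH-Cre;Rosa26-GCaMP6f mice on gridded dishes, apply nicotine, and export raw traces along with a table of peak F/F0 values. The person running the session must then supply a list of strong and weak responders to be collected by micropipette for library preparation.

1. Before ranking anything, plot each peak against background-subtracted resting fluorescence, acquired at matching settings. TH-Cre can produce uneven expression even from Rosa26, and nearly invisible cells may give ratios some sevenfold lower. Picking straight from the table could spend the sequencing budget comparing reporter levels.

2. Inspect time to peak and half-width. Dim, noisy cells with normal timing probably have little indicator. Autofluorescence left in F0 may explain why normalization fails to rescue them.

3. List those cells separately as having low basal fluorescence, and keep them out of the weak-responder set. Their ratios do not establish reduced calcium entry.

4. Pick strong and weak responders only among well-labeled cells of comparable brightness, because differences there warrant a physiological explanation. If no contrast remains, postpone sequencing.

5. Stain a sister dish for GFP and tyrosine hydroxylase. Brightness is only a proxy for expression, and the supporting evidence is sparse.

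6. If too few cells qualify, try Sox10-Cre in several animals, since its coverage is generally more even. Confirm chromaffin identity because it also targets glia.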